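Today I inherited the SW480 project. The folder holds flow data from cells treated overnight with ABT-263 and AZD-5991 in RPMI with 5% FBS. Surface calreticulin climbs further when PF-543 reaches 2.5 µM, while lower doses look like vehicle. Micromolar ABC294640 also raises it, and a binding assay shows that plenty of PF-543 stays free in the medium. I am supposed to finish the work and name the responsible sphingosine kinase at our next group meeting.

A quick write-up would name SphK2, and these data cannot support that. The serum supplied sphingosine-1-phosphate (S1P) to every well, so cells with fully inhibited SphK1 could still have received its product. The binding assay tells me that the drug was available, but says nothing about this second source of S1P. ABC294640 does not settle things either, because at micromolar doses it also engages SphK1. For now, the isoform is unassigned.

The essential change is to take the serum lipids away during treatment. I'll give the cells 24 hours in complete medium, rinse them, and move half the wells into 5% delipidated FBS. The rest get 5% ordinary FBS, lot-matched if possible.

Next I need a stimulus that leaves room for an increase in each medium. Delipidated cultures may be more sensitive, so I'll begin those around 0.25 µM ABT-263 and 0.125 µM AZD-5991. Then I'll run vehicle and 10 nM, 100 nM, 1 µM, 2.5 µM and 5 µM PF-543, each with and without mimetics, for 20–24 hours. I care most about 100 nM, since the top doses hit both kinases.

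After staining, I'll divide each combination's signal by the mimetics-only signal from the same medium. A ratio reproducibly above one at 100 nM in delipidated serum would argue that blocking SphK1 suffices under those conditions. The rise may be modest, so I need replicates. Only if the micromolar requirement survives lipid removal, with SphK1 inhibition confirmed, will I lean toward SphK2 or an off-target effect.

Two checks follow, both in delipidated serum. I'll overexpress SphK1, which should lower calreticulin if that isoform restrains it. I'll also add albumin-bound S1P at the concentration I measure in our ordinary medium and see whether the low-dose effect disappears. Until then I'll present S1P masking as a hypothesis, because support for it is limited and delipidation changes more than one lipid.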